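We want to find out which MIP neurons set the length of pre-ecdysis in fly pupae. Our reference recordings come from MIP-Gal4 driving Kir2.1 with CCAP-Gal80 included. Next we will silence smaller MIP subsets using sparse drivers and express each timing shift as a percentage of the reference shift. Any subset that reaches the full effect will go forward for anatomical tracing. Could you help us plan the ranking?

Your ranking needs a sounder denominator. Although CCAP-Gal80 matches the cells you meant to spare, it only partly represses MIP-Gal4 in abdominal neuromeres 1–4. Those neurons initiate ecdysis, so residual silencing may reduce the reference advance and let a partial subset look like the whole answer. That timing bias is predicted rather than measured.

Make a new reference with MIP-Gal4, UAS-Kir2.1 and Pburs-Gal80. Burs-Gal80 is also suitable. Both use genes co-expressed in those neurons and suppress your driver there.

The evidence favoring them is largely qualitative staining of larvae, so prepare matching UAS-mCD8-GFP animals at your scoring age. Check each neuromere for CCAP-positive, GFP-negative cells, and make sure your targets still express GFP. The CCAP/MIP cells in 8–9 should remain unprotected, so count them among your candidates.

Record old and new references together with parental and no-Gal80 controls, and read any difference against the staining. Then score each subset as 100 × its shift ÷ the validated reference shift, measuring each shift from its own parental controls.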